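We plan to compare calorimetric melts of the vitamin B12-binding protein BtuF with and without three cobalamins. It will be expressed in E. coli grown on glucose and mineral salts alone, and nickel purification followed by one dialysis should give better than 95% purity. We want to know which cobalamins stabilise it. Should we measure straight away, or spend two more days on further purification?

A binding protein taken from living cells invites the question of whether it has already received the intended treatment. Where a background supply exists, additions look ineffective. Solute binding proteins can show no shift with millimolar true ligand, yet shift about 10 °C after exhaustive dialysis, probably because they carried ligand out of the host.

There must be something to carry, however. E. coli can't build the corrin ring of cobalamins from scratch, and glucose and salts provide neither the vitamin nor a ready-made ring.

Measure straight away, since the expected purity is ample. After the single dialysis, melt 20–40 µM protein alone and with each cobalamin in matched buffer, and follow up shifts of about 2 °C or more by titration.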